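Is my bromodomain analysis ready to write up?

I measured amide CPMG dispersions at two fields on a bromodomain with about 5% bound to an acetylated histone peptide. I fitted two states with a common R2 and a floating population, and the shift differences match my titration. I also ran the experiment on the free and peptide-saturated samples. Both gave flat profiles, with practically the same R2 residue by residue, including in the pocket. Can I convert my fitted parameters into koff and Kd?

Yes, you can. A common R2 causes trouble when motion among bound conformations makes the complex relax much faster than the free protein. The fit then underestimates occupancy and overestimates Kd, and matching shifts will not reveal it. However, your saturated sample relaxes just like the free protein, even in the pocket, so you have measured the equality that your model assumes.

Keep your fit. From its bound fraction pB and exchange rate kex, calculate koff = (1 − pB)kex and Kd = (1 − pB)(L/pB − P), where L and P are the total peptide and protein concentrations.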